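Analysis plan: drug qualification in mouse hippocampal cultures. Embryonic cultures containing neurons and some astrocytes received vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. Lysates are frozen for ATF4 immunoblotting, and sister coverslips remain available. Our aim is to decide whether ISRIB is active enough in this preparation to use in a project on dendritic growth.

The decision will rest on neuronal protein synthesis, because ATF4 alone could disqualify a working drug. In rat cortical neurons at these doses, ISRIB can partly restore translation while sparing most ATF4, despite suppressing ATF4 in neighboring non-neuronal cells and HEK293 cells. Evidence is limited and laboratories disagree, so we will establish both responses in our mouse cultures.

We will add thapsigargin plus 2 µM GSK2606414, a PERK inhibitor, to show whether ATF4 can be suppressed. Parallel HEK293 wells will verify the ISRIB stock.

After five hours, coverslips will receive 50 µM homopropargylglycine for 30 minutes in methionine-free medium, followed by click detection. Cycloheximide will define background. Nuclear ATF4 will be measured at 6 and 24 hours, with background subtracted, separately in MAP2-positive neurons and MAP2-negative cells.

Each outcome will be expressed as the fraction reversed: (stressor − stressor with drug)/(stressor − vehicle). Reproducible recovery of neuronal translation will qualify ISRIB even if ATF4 persists. In that event, we will check CHOP and heme oxygenase 1 and treat the two drugs as distinct interventions.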